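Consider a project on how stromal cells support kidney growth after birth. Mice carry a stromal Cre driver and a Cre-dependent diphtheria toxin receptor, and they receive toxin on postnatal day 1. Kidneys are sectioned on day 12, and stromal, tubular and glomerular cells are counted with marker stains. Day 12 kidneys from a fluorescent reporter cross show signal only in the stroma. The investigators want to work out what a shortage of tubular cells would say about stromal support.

Start with what produces each observation. A cell looks labeled if it has recombined and its fluorescence exceeds the detection limit on the day of imaging. It can be killed directly if it has recombined and carries enough receptor while toxin is present.

These conditions share only the recombination, which is permanent. They involve different proteins, thresholds and dates. Fluorescence can decline with age, and the amount of receptor needed for killing is small. A tubular cell can therefore be vulnerable on day 1 although its counterparts are dark on day 12. The procedure follows from this.

1. Because vulnerability is set at dosing, map the reporter on day 1 throughout the kidney. Regard even faint populations as candidates for direct killing. This is the largest correction to the plan.

2. Because death can lag and corpses are cleared, a stain captures only a short interval. Stain daily through day 12 for dying cells and accumulating macrophages. A peak five or six days after dosing could leave no signal at the end.

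3. Because label does not ensure death, count survivors in every compartment, in fixed-width strips from capsule to papilla. Calculate percent remaining = 100 × ablated count / control count. Use toxin-treated Cre-negative littermates, and take specificity controls from populations unlabeled on day 1.

4. Because a count combines direct and secondary losses, ablate the stroma by a means that does not use this driver, and see whether the tubular phenotype returns.

5. Because an unintended target could itself cause that phenotype, ablate it alone. Assign the phenotype to the stroma when step 4 produces it and this step does not.

The logic is general, but the evidence for fading label and delayed death is narrow, comes from developing brain, and does not explain the fading. Steps 1 and 2 will show whether either occurs in this kidney line.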